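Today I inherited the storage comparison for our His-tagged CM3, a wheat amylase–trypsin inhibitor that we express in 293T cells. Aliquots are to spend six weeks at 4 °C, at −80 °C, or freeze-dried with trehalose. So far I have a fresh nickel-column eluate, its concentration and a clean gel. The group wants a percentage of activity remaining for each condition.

I need something that the fresh protein actually inhibits. Its name suggests amylase or trypsin, but CM3 from human cells can lack both activities, and I would end up dividing zero by zero. The best-supported target for this material is α-glucosidase. That support is slim, so I will run a pilot before storing anything.

I will preincubate 50 µL of yeast α-glucosidase (about 0.1 U/mL in 100 mM phosphate, pH 6.8) with 50 µL of each CM3 dilution for 15 minutes at 37 °C. Then I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. After subtracting no-enzyme slopes, inhibition is 1 − (CM3 rate / matched buffer rate).

I want dose-dependent inhibition, a working acarbose control and an inactive mock purification. Imidazole and trehalose can interfere, so I will exchange every sample into phosphate before assaying. If fresh CM3 does nothing, I will try another α-glucosidase source.

At six weeks, I will compare the concentrations giving 50% inhibition and report 100 × IC50(fresh) / IC50(stored).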